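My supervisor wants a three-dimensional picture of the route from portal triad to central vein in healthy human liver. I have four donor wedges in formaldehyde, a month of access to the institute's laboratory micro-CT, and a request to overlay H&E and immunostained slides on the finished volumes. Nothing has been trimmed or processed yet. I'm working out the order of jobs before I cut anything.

The main decision is what fills the sinusoids during scanning. Wax deserves the first try, because unstained paraffin can show cellular detail on laboratory instruments. However, its density is fairly close to tissue's, liver can be stubborn, and other groups' outcomes are inconsistent. Embedding everything now would be a gamble.

In week one I'll give a single narrow core a long scan, with drift correction and phase retrieval, then stain sections from it to learn what the scan missed. If I can trace sinusoids from triad to vein, paraffin will do.

Failing that, I'll freeze-dry small, fixed, unstained pieces so that air outlines the channels. They get acetic acid, a PBS wash, an ultrapure water wash, ethanol dehydration, snap-freezing and lyophilisation until their mass stops changing. I'll scan them dry in a closed holder, then rehydrate and embed them for H&E and antibodies, using vessels to align the overlays.

The layout should be largely preserved, but lengths may fall by a third, leaving about 30% of the volume. This preparation has had little validation, so I'll measure each piece before and after, look for ice damage and keep a conventional control.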